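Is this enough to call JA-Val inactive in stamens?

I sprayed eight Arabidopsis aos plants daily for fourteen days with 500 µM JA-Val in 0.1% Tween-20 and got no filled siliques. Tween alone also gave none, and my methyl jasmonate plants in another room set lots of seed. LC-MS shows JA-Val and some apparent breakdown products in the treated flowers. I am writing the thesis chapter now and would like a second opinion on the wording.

Writing "inactive" would apply a standard that JA-Ile itself is likely to fail. That proven hormone gives next to no seed when sprayed on aos, so your methyl jasmonate plants show only that the sterility is reversible. Nor does LC-MS of entire flowers place JA-Val in anthers during their responsive stage. Repeat with 500 µM JA-Ile alongside, matching surfactant and timing. Few formulations have been explored, so yours deserves that check. Unless JA-Ile rescues repeatedly, write "inconclusive" and pursue another readout, such as COI1 binding with several JAZ proteins.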